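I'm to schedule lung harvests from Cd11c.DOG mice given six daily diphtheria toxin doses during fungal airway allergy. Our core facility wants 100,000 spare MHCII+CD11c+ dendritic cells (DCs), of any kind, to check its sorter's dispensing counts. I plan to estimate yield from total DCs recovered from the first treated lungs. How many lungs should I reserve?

That total blends populations, so opposite shifts could pass unseen. Something similar probably hides local antisense RNA peaks in trypanosomes, where plentiful unchanged transcripts drown the responding ones. In these mice, extra CD64+ inflammatory DCs may well replace the lost conventional DCs numerically. Were I verifying depletion, I'd need XCR1+ cDC1 and Mgl2+ cDC2 counts.

But masking misleads only when the total stands in for a subset. The facility accepts any DC, so the total is exactly the quantity I need, measured in mice on the right regimen. I'll divide 100,000 by the mean spare DC yield per treated lung, round up, and book the harvests with the ordinary gate.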